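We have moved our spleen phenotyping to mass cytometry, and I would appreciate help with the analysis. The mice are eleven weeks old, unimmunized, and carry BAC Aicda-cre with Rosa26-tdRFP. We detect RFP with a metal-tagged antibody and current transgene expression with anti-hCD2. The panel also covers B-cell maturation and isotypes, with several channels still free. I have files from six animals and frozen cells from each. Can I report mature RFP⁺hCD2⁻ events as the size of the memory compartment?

Reporting that number could overstate memory severalfold. The driver can fire in developing B cells at levels too low for hCD2 staining, and the cells remain RFP⁺ as naive adults. Changing the detector does nothing about this, and neither does discarding CD93⁺ events, because the descendants have already lost CD93. Here is what I would do.

First, and above all, go back to the transitional cells. For every animal, calculate the RFP⁺ fraction among T2 cells (CD93⁺, IgM-high, CD23⁺) and divide it by the RFP⁺ fraction among mature non-germinal-center cells. The answer is roughly the portion of mature labeling that development explains, if labeling is constant and does not track survival. Anything close to one means RFP alone hardly enriches memory. A Cre-negative spleen only sets your antibody threshold. Not every lab sees substantial developmental labeling, so let these files tell you whether you do.

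Second, build a parent population, filling any panel gaps with your free channels. From live single cells, take CD3⁻CD19⁺B220⁺CD138⁻ events, which removes labeled T cells. Narrow these to CD93⁻CD43⁻, then CD38⁺GL7⁻, then RFP⁺hCD2⁻.

Third, count only events with additional evidence of memory. Report IgM⁻IgD⁻ cells, preferably IgG⁺ or IgA⁺, as switched memory. Outside the marginal zone population, report IgM⁺ cells with CD73, CD80 or PD-L2 separately. Say that you miss marker-negative memory.

Fourth, if events are sparse, acquire more or pool animals while keeping the boundaries fixed. Another option is to immunize and use an antigen probe at least four weeks later.

Finally, since the instrument destroys cells, sort matching populations from your frozen stocks by fluorescence. Compare how many JH4 intron sequences are mutated against unlabeled naive and germinal center cells, reading the result as enrichment rather than purity. Redo the T2 comparison whenever age, reporter or driver changes.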